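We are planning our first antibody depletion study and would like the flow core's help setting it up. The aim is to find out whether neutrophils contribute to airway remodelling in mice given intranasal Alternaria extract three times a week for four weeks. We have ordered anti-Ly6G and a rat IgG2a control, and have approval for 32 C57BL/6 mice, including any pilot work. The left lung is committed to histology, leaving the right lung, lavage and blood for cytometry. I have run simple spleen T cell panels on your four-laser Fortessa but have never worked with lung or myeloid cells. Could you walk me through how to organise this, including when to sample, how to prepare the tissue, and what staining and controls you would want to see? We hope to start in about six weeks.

Start with a pilot, because anti-Ly6G depletes incompletely in C57BL/6 mice and often fades within two weeks. It may also remove eosinophils, which can express Ly6G in allergic lungs and drive remodelling themselves.

- Give eight mice Alternaria plus antibody or isotype (200 µg intraperitoneally, three times weekly, starting a day early). Bleed weekly before dosing, harvesting half at week two and half at week four.
- Use the remaining 24 for saline/isotype (six), Alternaria/isotype (nine) and Alternaria/anti-Ly6G (nine), harvesting 24 hours after the last challenge.
- Collect EDTA blood, lavage with three 0.7 mL washes, perfuse, then tie off and remove the right lung. Inflate the left with formalin at 25 cm pressure.
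- Digest minced lung in 1 mg/mL collagenase D and 50 µg/mL DNase for 40 minutes at 37°C, strain and lyse red cells.
- After Fc block, stain for viability, CD45, CD11b, CD11c, Siglec-F, CD64, Ly6C and Ly6G. Bring single stains, unstained lung, Ly6G and Siglec-F FMOs, and counting beads.

Injected antibody masks surface Ly6G, so gate neutrophils as CD11b high and Ly6C intermediate after excluding eosinophils and macrophages. Confirm with cytospins or intracellular Ly6G.

Gate eosinophils as Siglec-F positive and CD11c low, regardless of Ly6G. Check their Ly6G in Alternaria/isotype mice and compare absolute counts between groups. If they fall, you'll need an anti-CCR3 arm with its own isotype, probably requiring extra mice, before crediting neutrophils.

If depletion fades, add anti-rat kappa (MAR 18.5), switch to murinised 1A8 or deplete only the final fortnight, checking your approval covers any change. Send us your antibody list now so we can assign fluorochromes, and practise on surplus tissue.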